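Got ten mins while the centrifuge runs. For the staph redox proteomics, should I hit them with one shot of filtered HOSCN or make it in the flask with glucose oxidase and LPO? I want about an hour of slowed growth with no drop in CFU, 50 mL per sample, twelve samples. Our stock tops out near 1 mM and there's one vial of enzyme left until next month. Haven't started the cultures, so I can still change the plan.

Go with one shot of filtered HOSCN. It gives you a measured dose and a clear time zero, whereas glucose oxidase consumes oxygen and glucose and can add peroxide damage to your redox data.

1. Grow them in LB. Slowing staph in RPMI may take at least twice the dose, which your dilute stock can't easily supply. If you need RPMI, first test your strain at the top dose in both media with one batch.
2. Pilot 100, 200 and 300 µM in small flasks at your intended OD and aeration. Follow growth and plate at 0, 30 and 60 minutes.
3. Budget the stock. At 200 µM, you need 10 mL per 50 mL final volume, so 120 mL for twelve, or 60 mL if half are controls. Check your pilot's yield before committing the remaining LPO.
4. Allow for that dilution by growing 40 mL slightly denser, and give controls the same volume of matching thiocyanate buffer.
5. Remove leftover peroxide with catalase, filter at 10 kDa and keep the stock on ice. Assay with TNB, then warm each portion just before dosing to avoid cold shock.
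6. Harvest at 5 to 15 minutes, before oxidation reverses, trapping thiols immediately with cold TCA or NEM. Leave a little culture growing to confirm the slowdown.

To stretch the enzyme, filter before adding catalase, save the retained LPO for another batch, then treat and refilter the filtrate.

If the slowdown is too short, lower the cell density or add a second dose. I'd only generate it in the flask if you need hours of exposure.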